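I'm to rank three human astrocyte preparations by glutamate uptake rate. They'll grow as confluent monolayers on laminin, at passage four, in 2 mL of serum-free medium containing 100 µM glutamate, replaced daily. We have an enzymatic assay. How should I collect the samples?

These cells will be removing something that isn't replenished between feeds. If removal finishes before I look, I lose all record of its speed. Small clots injected into a rat's brain circulation can likewise vanish within a day, so a next-day count can't say how long they lasted.

Patient-derived glioblastoma monolayers, which share astrocytes' glutamate transporter, can empty serum-free physiological medium of its 100 µM in about three hours, leaving 21 near zero. I suspect mine could too. A 24-hour sample would then measure only the supply, and all three would look equally slow.

Labs' results differ, so I'll check at 0, 0.5, 1, 2, 3, 6 and 24 hours, alongside cell-free wells. I'll rank by the early linear slope, corrected for those blanks and normalised to protein.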